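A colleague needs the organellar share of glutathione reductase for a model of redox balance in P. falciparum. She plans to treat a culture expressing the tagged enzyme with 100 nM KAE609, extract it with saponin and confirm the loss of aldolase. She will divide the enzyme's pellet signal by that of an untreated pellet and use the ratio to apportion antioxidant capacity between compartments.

That ratio could overstate the organellar share by counting cytosolic enzyme that has not yet left, and the model would then give the cytosol too little capacity. Aldolase loss does not guard against this. In this assay, a cytosolic enzyme can remain in part at 100 nM yet be wholly released at 1 µM, while its isoform bearing an organelle-targeting leader mostly stays in the pellet. The main revision is therefore to compare doses and work from 1 µM.

She should first synchronize the culture and harvest trophozoites at about 30–34 h in normal-sodium medium. Rings do not become sensitive to saponin and could inflate the numerator. She should also verify that her saponin lot frees aldolase only in the presence of drug.

Next, she should expose 1 × 10^7 infected cells apiece to 0, 100 nM and 1 µM KAE609 for 2 h, extract with 0.05% saponin and wash twice in PBS. The blot should cover the reductase, aldolase and EXP2, with EXP2 retained in every pellet. Any aldolase left after treatment should send her back to staging and saponin before she tries more drug.

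The same gel needs a few dilutions of the untreated pellet. These provide a calibration curve and test the marker. If aldolase fades out before the reductase, she must improve its detection.

If no reductase survives 1 µM, the assay supports no organellar share. If some survives with aldolase gone, she should add nearby doses to see whether retention has reached a plateau. On a plateau, the retained percentage is 100 times the treated pellet signal divided by the untreated pellet signal, using equal cell equivalents within the linear range. It remains an estimate, as a little organelle leakage at 1 µM has not been ruled out.

I recommend dropping the 100 nM ratio and entering the plateau value in the model once imaging with organelle markers confirms the pool's location.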